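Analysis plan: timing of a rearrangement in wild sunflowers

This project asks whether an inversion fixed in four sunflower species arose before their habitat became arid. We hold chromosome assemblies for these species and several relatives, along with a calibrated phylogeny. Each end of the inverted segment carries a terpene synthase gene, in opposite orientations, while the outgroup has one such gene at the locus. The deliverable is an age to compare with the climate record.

The usual approach equates the divergence time of the two copies with the inversion's age, which can make it far too old. An inversion that splits an older tandem pair leaves the same layout as staggered breaks that duplicate and invert together. The outgroup may have branched off before either event, and breaks between duplicates are too common to exclude by parsimony.

Our primary estimate will therefore be the interval between the four carriers' common ancestor and their split from the nearest noncarriers.

We will then align both breakpoints with each other and with the uninverted locus. Shared intergenic DNA and truncated genes will support staggered breaks, whereas two complete genes will suggest earlier duplication. We will check this with a gene family tree and by seeking adjacent copies in close uninverted relatives.

Duplication age will be T = K/(2r), using corrected synonymous divergence K and a sunflower per-lineage neutral rate r. T will date the inversion only if it fits the interval and the structure supports staggered breaks. Otherwise, it will be reported separately as an approximate maximum, and the climate comparison will use the interval.

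We will note that continued gene conversion would invalidate that maximum, and that ancestral polymorphism could make the inversion older than the interval.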